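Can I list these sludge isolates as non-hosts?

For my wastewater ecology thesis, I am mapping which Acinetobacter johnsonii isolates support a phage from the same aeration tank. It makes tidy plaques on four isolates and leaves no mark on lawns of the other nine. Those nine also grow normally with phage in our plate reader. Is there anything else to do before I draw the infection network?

Best answer: Both assays can overlook a host. In the related A. baumannii, phages sometimes multiply without marking lawns or lowering turbidity. That is less certain for your species, so test it directly. Grow each of the nine with 10^4 PFU/ml for three days, subculturing 1:100 after days one and two. Count phage from daily filtrates on one of your four plaquing isolates. Run phage alone, cells alone and a known host too. If those controls behave, draw a link wherever the final count far exceeds the roughly 1 PFU/ml left by dilution.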